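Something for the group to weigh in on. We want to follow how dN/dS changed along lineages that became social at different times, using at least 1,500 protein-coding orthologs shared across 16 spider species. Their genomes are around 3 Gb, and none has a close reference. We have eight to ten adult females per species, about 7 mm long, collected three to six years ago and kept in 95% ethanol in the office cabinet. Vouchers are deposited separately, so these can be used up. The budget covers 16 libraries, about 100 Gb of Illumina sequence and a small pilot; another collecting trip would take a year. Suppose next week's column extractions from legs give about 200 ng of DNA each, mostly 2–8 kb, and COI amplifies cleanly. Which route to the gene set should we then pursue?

With that DNA, shotgun sequencing is tempting, but 100 Gb across 16 genomes of 3 Gb gives you about twofold coverage. Without a close reference, that will not assemble 1,500 shared genes, and base errors would distort dN/dS. Clean COI doesn't change this, since a short, abundant mitochondrial target amplifies even from poor material. Long reads are beyond both the budget and these extracts.

Exon capture would suit your DNA. However, you would need baits designed from distant relatives, at a cost you haven't budgeted, and recovery would favour conserved exons, which could skew the rates you want to compare. Standard ultraconserved element kits are unlikely to supply enough coding sequence.

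Transcriptomes fit much better. About 6 Gb per species is a normal depth for assembling thousands of coding sequences without a reference, and adult females should share plenty of expressed genes. The reason to reject them is that years in ethanol at room temperature must have destroyed the RNA. Yet nobody has measured that, and you could spend a year collecting, or pay for baits, with usable RNA sitting in the cabinet. Strong ethanol dehydrates small animals quickly and suppresses nucleases, without crosslinking anything. DNA of 2 to 8 kb would suggest reasonable preservation, though it cannot vouch for the less stable RNA. I would expect fragmentation, but short reads only need pieces of a few hundred bases, and you have specimens to spare.

So I would pursue transcriptomes, conditional on spending your pilot on RNA. Extract from the prosoma of a few of the oldest and youngest specimens, alongside any fresh local spider to distinguish storage damage from extraction failure. Judge yield and fragment length, since arthropod ribosomal RNA often gives misleading integrity scores. If there is usable material, sequence an old sample with random priming and ribosomal depletion suited to spiders, because poly(A) selection of broken RNA loses much of the coding sequence. Commit the remaining libraries only if it recovers comfortably more than 1,500 orthologs at useful length, and otherwise cost exon capture. I put the RNA's chances at roughly even, but I'm confident it deserves the first test.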